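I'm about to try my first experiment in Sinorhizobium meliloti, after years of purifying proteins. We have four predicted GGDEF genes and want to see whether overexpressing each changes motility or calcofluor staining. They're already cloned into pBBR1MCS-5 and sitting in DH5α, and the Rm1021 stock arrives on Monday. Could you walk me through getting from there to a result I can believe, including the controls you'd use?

I'd mate all four plasmids and the empty vector into Rm1021, then compare three independent clones of each. Allow about three weeks.

1. Check that each insert follows the lac promoter and has a ribosome binding site. IPTG is unnecessary in Rm1021.
2. Streak Rm1021 on TY with calcium chloride and streptomycin (500 µg/ml) for three days at 30°C, and freeze a stock.
3. Mix washed recipient, donor and a helper such as E. coli carrying pRK600, since DH5α cannot transfer the plasmid alone. Spot on plain TY overnight.
4. Select on streptomycin plus gentamicin (40 µg/ml), plating each parent alone as a control. Restreak twice and confirm by PCR.
5. For swimming, inoculate 2 µl of OD-matched culture into 0.3% Bromfield agar and measure halos after two to three days.
6. Spot on LB with 0.02% calcofluor and photograph under long-wave UV after three days at fixed exposure.

Maintain gentamicin, put the vector control on every plate and repeat on three days. Run growth curves, because slow growth mimics poor swimming. Useful controls are a known cyclase such as PleD*, a dark exoY mutant and a nonmotile strain.

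Expect active cyclases to reduce swimming and possibly brighten staining. Confirm hits with a catalytic site mutant, and check expression of a tagged version before believing a negative.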